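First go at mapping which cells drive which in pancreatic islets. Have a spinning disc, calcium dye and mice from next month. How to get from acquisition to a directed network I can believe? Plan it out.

I'd build the network from which cells consistently activate first in each calcium wave, then test it by perturbation. Beta cells share gap junctions, so an early cell may simply be more excitable.

Rest isolated islets overnight, then load with about 5 µM Cal-520 AM or similar for 45 to 60 minutes. Dye mostly labels the outer layers, so use beta-cell GCaMP if you need the core. Perifuse at 37 °C, recording five minutes at 3 mM glucose and 30 at 8 to 11 mM, then finish with KCl. Image one plane at 10 to 20 Hz with minimal laser power, since waves cross an islet in a second or two. Start with five to ten islets from each of five mice.

Correct motion and bleaching, segment cells and shrink the masks to limit spillover. Time each cell's half-maximal rise, treating the initial glucose response separately. Draw edges between neighbours whose order is more consistent than chance, controlling the false discovery rate. Conditional Granger causality is a useful cross-check, though unequal noise can bias its direction.

Believe the ordering if it repeats in held-out waves and is unrelated to dye brightness, and use mice as your replicates. Waves may enter from outside your plane, so check a second depth. To claim driving, silence or ablate early cells and compare with matched followers.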